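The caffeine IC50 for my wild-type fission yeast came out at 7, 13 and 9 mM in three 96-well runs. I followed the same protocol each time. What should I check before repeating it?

Check first whether the three runs were scored at the same stage of growth. A roughly twofold IC50 range is not unusual, and yours supports a value near 10 mM, but you can probably tighten it. I'd work through these in order:

- Compare the untreated growth curves. Once controls plateau, inhibited wells catch up and the apparent IC50 rises. If you have kinetic data, refit using exponential growth rates or a time when controls reach the same OD. If the values converge, you have your explanation.
- Look at the fits. Each needs several points on the slope and doses giving almost no and almost complete inhibition. Normalize to each plate's own controls and apply the same constraints. Wide, overlapping confidence intervals suggest you need closer dose spacing.
- Compare precultures and starting ODs. An overnight culture can be exponential one day and stationary the next, changing both lag and sensitivity. Use cells at OD 0.2 to 0.5 and remix while dispensing.
- Inspect the caffeine stock. It dissolves to only about 100 mM in water at room temperature and can crystallize in the fridge, leaving a weaker solution. Make it fresh in medium, which also avoids diluting nutrients at high doses.
- Check for evaporation. If outer wells lost volume or their controls differ from inner ones, fill the perimeter with water and use the inner 60.

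For the repeat, I'd use 0, 2, 4, 6, 8, 10, 12, 15, 20 and 30 mM in triplicate, with cell-free blanks and one batch of medium. Start at OD 0.05 in 200 µL at 30 °C, shake consistently and read every 15 minutes for 36 to 48 hours.

If the old data reveal nothing, test two independent precultures against both old and fresh stock on one plate to separate culture effects from stock effects. Should the spread persist, report the geometric mean, currently 9.4 mM, with its range, and compare any mutants with wild type on the same plate.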